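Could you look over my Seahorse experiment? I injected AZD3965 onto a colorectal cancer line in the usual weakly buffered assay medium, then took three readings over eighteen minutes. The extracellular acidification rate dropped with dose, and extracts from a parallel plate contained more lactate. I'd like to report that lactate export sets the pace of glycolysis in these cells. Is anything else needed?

Your readings end at eighteen minutes, when lactate may still be accumulating. That build-up drives export through the remaining transporters and can restore most of the output. Recovery varies between labs and lines, so test yours.

Follow matched, strongly buffered plates for about 16 hours, sampling lactate and medium pH, and compare slopes after any lag. Measure intracellular pH (pHi) at each dose with calibrated cSNARF1. A 0.1-unit drop can cost roughly a fifth of glycolysis, even while lactate rises.

Next, measure permeability, P. Load cells with 30 mM lactate for five minutes, then remove it rapidly, keeping drug present. Multiply the initial rate of pHi rise by intrinsic buffering capacity, obtained by stepwise ammonium removal. Divide by [H⁺]in[lactate]in, taking loaded lactate as 30 mM × 10^(pHi − loading pH).

Plot sustained flux against P, both relative to vehicle. A plateau indicates compensation, while a proportional decline at constant pHi supports your claim. If pHi drops, vary medium pH without drug to see whether acidity alone explains the loss.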